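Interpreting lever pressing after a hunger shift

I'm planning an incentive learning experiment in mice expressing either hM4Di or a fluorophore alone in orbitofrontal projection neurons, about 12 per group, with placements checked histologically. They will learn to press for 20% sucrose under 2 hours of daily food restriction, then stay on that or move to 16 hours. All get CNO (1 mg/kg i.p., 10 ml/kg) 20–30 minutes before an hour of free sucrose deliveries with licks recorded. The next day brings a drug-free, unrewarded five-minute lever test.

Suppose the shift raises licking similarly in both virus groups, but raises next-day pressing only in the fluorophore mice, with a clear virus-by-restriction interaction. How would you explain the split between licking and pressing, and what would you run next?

I imagine being the newly hungry mouse. I am injected, wait while CNO takes effect, and then taste sucrose that is better than I remember, so I lick more. Tomorrow, still hungry but with the drug cleared, I get nothing to taste. To press more, I must have stored yesterday's higher value.

Could CNO, or clozapine formed from it, blunt that learning by itself? My fluorophore counterparts receive the same dose and still increase pressing, and our licking rises equally, so that cannot reasonably explain the interaction.

My inhibition does probably outlast the sucrose hour and follow me back to the cage. I could therefore have failed either to encode the new value or to consolidate it, and this design cannot separate the two.

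As the experimenter, I read the split as intact hunger-enhanced palatability with impaired incentive learning: these orbitofrontal neurons are needed to turn the experience into a remembered value that guides action. Next I would compare CNO before re-exposure with CNO immediately afterwards, or use lick-timed optogenetic inhibition, to separate encoding from consolidation. I would add inhibition only at test to examine retrieval, and shifted mice without re-exposure to confirm that increased pressing requires tasting sucrose while hungry.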